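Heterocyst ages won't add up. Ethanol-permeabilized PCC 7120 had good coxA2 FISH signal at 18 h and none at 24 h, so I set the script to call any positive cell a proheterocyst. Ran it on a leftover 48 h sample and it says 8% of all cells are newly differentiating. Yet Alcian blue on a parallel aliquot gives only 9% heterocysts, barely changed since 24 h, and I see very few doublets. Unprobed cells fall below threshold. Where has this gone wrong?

The likely mistake is the rule that coxA2 positive means proheterocyst. Mature heterocysts also express cox2, and in ethanol-permeabilized PCC 7120 they can go dark around 24 h and label again by 48 h. Your 8% is close to the 9% Alcian blue count. With so few doublets and a steady frequency, you are probably labeling existing heterocysts. Growth requires some new ones, but hardly that many at once.

The new envelope probably excludes probe, then gets leakier with age. That mechanism is uncertain, so test freshly fixed 24 and 48 h cells with a 16S probe, expecting dark heterocysts only at 24 h. Otherwise, consider these:

1. Storage or handling may have made the leftover sample permeable. Dark heterocysts in fresh 48 h cells but not the leftovers would support this.
2. Probe may be sticking to older envelopes, which unprobed cells cannot reveal. Look for rim or polar signal, and run a nonsense probe and an RNase control.
3. Expression may really dip and recover. Consider this if 16S enters equally well at both times, and check by RT-qPCR.

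First overlay the positives on brightfield, where thick walls and polar granules will identify mature cells. Then have the script assign stage from morphology and phycobiliprotein fluorescence, recording the coxA2 positive fraction separately for each stage and time. Alcian blue also stains proheterocysts, so it cannot give age alone. If access is the problem, titrate lysozyme until heterocysts label consistently with 16S. For true ages, use time-lapse imaging.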